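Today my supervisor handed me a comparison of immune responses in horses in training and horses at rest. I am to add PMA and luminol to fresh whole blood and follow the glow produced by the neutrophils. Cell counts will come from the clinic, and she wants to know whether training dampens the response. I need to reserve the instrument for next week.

I will reserve enough time to read every 5 minutes for at least 90 minutes. With about 0.9 µM PMA at 37.5 °C, equine blood glows brightest at around 50–60 minutes. The 10–15 minute peak familiar from several other mammals would tempt me into a half-hour run, which would miss the top and confuse sluggish responses with dampened ones. That timing is not firmly established, so I will test a few horses first and extend the run unless every curve has clearly started falling by the end.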